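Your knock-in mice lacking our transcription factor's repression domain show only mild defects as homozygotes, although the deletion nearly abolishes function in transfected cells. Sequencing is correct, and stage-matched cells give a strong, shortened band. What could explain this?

Given the strong band, I'd first check whether extra protein is offsetting weak activity. The deletion may relieve autorepression or stabilise the protein, so homozygotes can understate the defect. Your sequencing and band make a faulty allele unlikely.

If levels are normal, my best bet is that the transfection assay exaggerates the domain's importance. An overexpressed factor on a reporter may rely on one repression mechanism, whereas at native sites its partners can recruit corepressors through other surfaces. Its main job in vivo may also be activation or simply occupying DNA. Next I'd consider compensation by a paralogue, which needn't rise in expression to cover the loss. Finally, the domain may matter mainly in one cell type or under stress.

Compare protein with stage-matched wild type by intracellular flow or a dilution series, using an antibody to a retained epitope. Raised mRNA as well suggests feedback. Start crossing knock-in hets to null hets now, and phenotype both mutant genotypes. Make your main comparison with whichever is nearest wild-type protein level, probably knock-in over null if homozygotes have twofold or more. Lower protein and a stronger defect in those mice, while null hets stay near normal, supports compensation by extra protein.

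Alongside this, measure several known direct targets in stage-matched wild-type, knock-in and, if available, null cells. Targets that stay repressed in the knock-in at normal protein levels but rise in the null suggest that the domain is dispensable or covered. If knocking down the paralogue releases them much more in knock-in than wild-type cells, that supports paralogue compensation. If targets are already derepressed, the domain works as predicted and the animal tolerates its loss, so try a challenge suited to the tissue.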